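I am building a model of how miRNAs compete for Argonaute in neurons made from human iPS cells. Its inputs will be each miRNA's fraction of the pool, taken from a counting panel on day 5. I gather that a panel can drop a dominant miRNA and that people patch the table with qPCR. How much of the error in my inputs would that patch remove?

It addresses what could be your largest error, but I cannot promise a figure. A missing miRNA holding four-fifths of the pool would make all your other inputs five times too large and remove the main competitor. qPCR suggests about that share for miR-124, which the nCounter human v1 kit misses, for unknown reasons, in one iPS line early in Neurogenin induction. Your system needs its own check.

Choose qPCR targets by asking which expected neuronal miRNAs are absent or near background. Test them in the same RNA, with controls lacking reverse transcriptase and at least two anchors that both methods detect clearly. After positive-control normalization, compute anchor counts × 2^(anchor Cq − target Cq) for each anchor. Insert the average and recalculate every fraction.

The patch is usable, though not demonstrably more accurate than other approaches. Unequal responses can leave it too high or too low, and agreement in fold changes will not reveal that bias. Calibrate target and anchors on synthetic RNA curves, then run your model across the range the anchors give, identifying the added input as a qPCR-derived estimate.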